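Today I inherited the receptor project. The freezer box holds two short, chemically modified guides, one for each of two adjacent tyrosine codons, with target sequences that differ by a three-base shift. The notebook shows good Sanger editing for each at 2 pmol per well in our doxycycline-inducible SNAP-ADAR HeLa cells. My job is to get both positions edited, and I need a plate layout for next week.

My first thought was to give one guide on Tuesday and the other on Wednesday, since they cannot both sit on that stretch. But why would they need to? The inosine stays after a guide leaves, and these guides apparently leave quickly despite their stable chemistry. They should be able to take turns within one transfection.

I will induce on Monday and keep doxycycline present. On Tuesday, I will reverse-transfect 50,000 cells per 96-well with a single mix containing 2 pmol of each guide, in a final 150 µL.

Support for this comes from very little direct testing, so I also want wells where each guide is paired with 2 pmol of a non-overlapping, enzyme-recruiting guide. After harvest, I will mop up the guides with complementary DNA, reverse-transcribe, and compare G/(A+G). Staggering comes back into consideration only if the neighboring pair alone does worse. Poor editing with every partner would send me to a dose titration.

Bulk yields p and q will only place the double edit between max(0, p+q−1) and min(p, q). If we need that fraction, I will sequence individual amplicons.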